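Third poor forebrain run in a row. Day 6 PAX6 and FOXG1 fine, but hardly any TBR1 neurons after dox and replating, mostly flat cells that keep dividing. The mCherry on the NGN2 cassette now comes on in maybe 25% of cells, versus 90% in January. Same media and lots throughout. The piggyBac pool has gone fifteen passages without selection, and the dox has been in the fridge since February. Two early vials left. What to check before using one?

Check fresh dox on the current cells first. The likeliest cause is silencing or overgrowth by low expressers in the unselected pool, but dox degrades in the fridge and is easy to exclude. Either would leave uninduced progenitors dividing, while normal PAX6 and FOXG1 argue against a patterning fault.

Compare no dox, old dox and freshly made dox at 2 µg/mL, and measure mCherry by flow at 48 hours. Include day 6 progenitors if available, since silencing can appear during differentiation. Recovery to about 90% with fresh dox means the vials can stay frozen. About 25% with both implicates the pool, and partial recovery suggests both problems. Test for mycoplasma before thawing anything, and keep new dox in dark, single-use aliquots at minus 20 °C.

If the pool is at fault, thaw one vial with ROCK inhibitor and restart selection after recovery, first checking that the resistance marker is constitutive. Confirm about 90% induction, bank at least ten vials within two or three passages, and check the karyotype. Then replace working cultures every eight to ten passages, with an mCherry test before each run.

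Reselecting the current pool is a reasonable stopgap, although resistant cells can still have silent NGN2. If the early cells also drift, pick well-inducing clones or target the cassette to CLYBL or AAVS1.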